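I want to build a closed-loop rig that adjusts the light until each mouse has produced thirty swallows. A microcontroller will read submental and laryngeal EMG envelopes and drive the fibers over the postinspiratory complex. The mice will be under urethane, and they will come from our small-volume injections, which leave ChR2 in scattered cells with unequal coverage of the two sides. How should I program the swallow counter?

Most people would start with a coincidence detector that adds one whenever both envelopes cross threshold. In mice like mine, though, light can activate both muscles with the laryngeal peak first, in a burst that grows with the pulse. That detector could reach thirty without a single clear swallow. Raising the thresholds would risk losing real light-evoked swallows, which can be weak.

So I need the controller to store peak times and burst duration. It will calculate laryngeal peak time minus submental peak time, with identical filtering on both channels. I can verify the sign on swallows evoked by 0.1 cc of oral water, in mice that respond to it.

I also need a calibration block before closing the loop, with pulses of 40, 80, 120, 160 and 200 ms. Swallows should have a positive lag, outlast the brief pulses and stay about the same length throughout.

Only events of that kind will advance the counter. Those with a negative lag that scale with the pulse will go into a separate log, which I will report as ambiguous.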